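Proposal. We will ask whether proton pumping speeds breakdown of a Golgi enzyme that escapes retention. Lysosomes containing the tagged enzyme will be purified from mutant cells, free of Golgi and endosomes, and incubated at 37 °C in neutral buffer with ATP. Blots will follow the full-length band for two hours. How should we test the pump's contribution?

Review. The usual choice is bafilomycin A1, and subtracting an inhibited response is risky if the inhibitor also moves the readout another way. In airway recordings, for example, a bicarbonate uptake blocker masks its own early effect, probably by activating chloride channels.

In intact cells, lengthy bafilomycin exposure can apparently strand enzymes in the Golgi, confusing failed delivery with blocked digestion. Tracing them requires lysosome blots, using protease inhibitors instead. Your tubes, however, contain no Golgi and no delivery step to interrupt.

Use bafilomycin in the ordinary way. Split each preparation between drug and vehicle, and compare how quickly the full-length band disappears.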